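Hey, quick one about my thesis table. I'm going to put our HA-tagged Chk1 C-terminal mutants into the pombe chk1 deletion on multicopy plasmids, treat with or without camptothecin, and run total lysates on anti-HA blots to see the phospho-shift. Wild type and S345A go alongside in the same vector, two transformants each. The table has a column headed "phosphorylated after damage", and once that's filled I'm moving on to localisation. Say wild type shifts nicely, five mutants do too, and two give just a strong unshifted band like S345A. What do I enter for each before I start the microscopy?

The column says phosphorylation, but the blot measures mobility, so I need to decide how well one stands for the other. In pombe, the damage-induced Chk1 shift depends on Rad3 phosphorylating S345. Could the five mutants shift for another reason? A constitutive modification or odd migration would also appear without camptothecin, so the untreated lanes cover that. With wild type shifting and S345A failing to, I'm comfortable with those positives.

The two unshifted mutants are harder. Inactive drug or general dephosphorylation during lysis is unlikely, since wild type worked alongside. Strong bands rule out failed expression, and two transformants make a clonal accident improbable.

But does a strong band make the negative more convincing? On a multicopy plasmid, Chk1 can exceed what Rad3 and Crb2 can process at damage sites, so a normal amount of phosphorylated protein could hide just above a large unmodified pool. The wild type result reduces that worry, though not for a mutant that accumulates more or is recruited less efficiently. There is also the shift itself, which depends on how the modified polypeptide binds SDS and migrates. These mutations lie in the regulatory region, and could alter that behaviour, or additional phosphorylations, while S345 is still modified. S345A shows that losing the site removes the shift, but not that every unshifted protein lacks the phosphate. A real defect is still my likeliest reading, but I couldn't call phosphorylation absent.

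I'd enter "yes, inferred from mobility shift" for wild type and the five, and "no shift detected" for S345A and the other two, footnoting those two as "phosphorylation undetermined". If the thesis needs a firmer answer, I'd immunoprecipitate them and probe with a phospho-S345 antibody validated against the wild type and S345A samples. The microscopy can start now, with all seven mutants included.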